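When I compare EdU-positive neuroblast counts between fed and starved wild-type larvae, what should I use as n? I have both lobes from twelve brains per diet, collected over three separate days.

Use the brain, so n is 12 per diet, with collection day included in the analysis. Two lobes from one larva aren't independent.

1. Average the two lobes to get one value per brain. If a lobe is damaged, use the intact one.
2. Fit a two-way ANOVA with diet and day as factors, assuming both diets were collected each day. If starved counts are near zero, use a negative binomial model on brain totals instead, with an offset for lobes scored.
3. Plot every brain, coloured by day, with the daily means overlaid, and check that the effect runs the same way each time.
4. Report the difference with its 95% confidence interval, and state "12 brains per diet from three independent experiments, two lobes per brain."

The one catch is that diet is applied to a whole vial or plate. If each day's larvae shared one per diet, the brain-level test can't separate diet from vial effects. In that case, I'd base the formal test on the three pairs of daily means, using a paired t-test with n of 3. That has little power, so if it's borderline, extra collection days will help more than extra brains per day.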